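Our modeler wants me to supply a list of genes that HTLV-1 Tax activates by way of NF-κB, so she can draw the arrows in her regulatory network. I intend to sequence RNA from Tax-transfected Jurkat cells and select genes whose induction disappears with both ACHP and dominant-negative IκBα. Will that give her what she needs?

That overlap could give her false arrows. Either treatment cuts Tax protein in these cells, so genes reached by other routes could drop too. Sequencing won't warn me, since Tax mRNA changes little.

With reports differing from group to group, I need a Tax western from my own sequencing cultures. If the band weakens, a dose series seems worth trying: less Tax plasmid, equal total DNA, no blocker. I'll plot each gene's induction against measured Tax, propose arrows for those induced far less under blockade at the same Tax level, and mark the rest unresolved.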